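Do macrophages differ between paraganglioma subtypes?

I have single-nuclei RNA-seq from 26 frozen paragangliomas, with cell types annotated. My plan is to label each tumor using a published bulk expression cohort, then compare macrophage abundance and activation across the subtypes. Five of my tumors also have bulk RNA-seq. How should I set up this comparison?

A quick analysis could be circular. If you sum all nuclei to assign subtypes, macrophage-rich tumors can drift toward macrophage-rich references, creating the association you are testing. Pooling does not reliably recreate bulk tissue either, because cell types differ in recovery and RNA content.

Identify neoplastic nuclei by markers and inferred copy number, sum only their raw counts per tumor, normalize to the reference, and classify. Then compare macrophages across those labels, treating tumors as replicates. Labs report mixed results with this approach, so test both constructions against your five bulk profiles.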